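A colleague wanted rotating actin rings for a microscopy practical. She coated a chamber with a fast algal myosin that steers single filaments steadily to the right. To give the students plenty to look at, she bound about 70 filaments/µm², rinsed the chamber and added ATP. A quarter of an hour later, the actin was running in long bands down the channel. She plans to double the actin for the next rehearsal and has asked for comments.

Cut the loading to about 15 filaments/µm², near where collective motion begins. Rings need collisions, but filaments must also curve out of the bands laid down by perfusion. Crowding seems to hold those bands together well before the surface is full, so doubling the actin would probably make rings later and rarer. A longer practical would only partly compensate. At moderate density, allow roughly ten minutes with a fast motor. The target rests mainly on one myosin, so she should also rehearse a little above and below it.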